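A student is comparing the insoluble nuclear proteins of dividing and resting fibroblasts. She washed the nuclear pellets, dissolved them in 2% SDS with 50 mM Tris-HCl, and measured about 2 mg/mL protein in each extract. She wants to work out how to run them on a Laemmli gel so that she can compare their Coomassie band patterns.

A hasty derivation would conclude that these stubborn proteins need an interrupted run. That need actually follows from the solvent. Guanidinium precipitates dodecyl sulfate, obstructing wells, and its salt load disturbs stacking. Hence guanidinium extracts are matched at about 3 M and run at 80 V until precipitate appears and dye enters the stacking gel, before the wells are flushed and the buffer renewed.

These pellets were dissolved in SDS and Tris, so that precipitate cannot form. She should add Laemmli buffer, heat, load equal protein amounts, and run straight through.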